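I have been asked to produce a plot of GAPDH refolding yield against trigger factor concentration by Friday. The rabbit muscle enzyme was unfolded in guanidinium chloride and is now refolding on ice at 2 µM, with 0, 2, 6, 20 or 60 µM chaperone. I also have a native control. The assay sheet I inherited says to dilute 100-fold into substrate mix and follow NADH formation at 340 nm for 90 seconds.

Ninety seconds will be too short. My top sample brings 0.6 µM chaperone into the cuvette, enough to bind about two thirds of the monomers if Kd is around 0.3 µM. Those subunits could be nearly native, yet rebinding will slow their assembly into active tetramers. Early rates would miss more of them at each step up the series, and I could mistake that for inhibited folding.

I will start with the 60 µM sample and read every 10 seconds for 45 minutes. That duration is a guess. Upward curvature can persist beyond ten minutes, so I will stop only when the slope has finished rising.

Every cuvette then gets the same enzyme amount and dilution, with enough substrate to outlast the lag. I must start reading promptly, because the native control will be fastest at the beginning.

For each trace, I will calculate slopes in a moving window wide enough to smooth the noise, then fit the steepest sustained linear segment. Its position will differ between samples. My yield is 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope).

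I will list the lag separately, as the time where that line crosses the starting absorbance. Anything still accelerating gets a longer recording. If substrate depletion or product accumulation intervenes, I can claim only a lower bound.

To check my interpretation, I will see whether the lag grows with chaperone and shrinks with more enzyme at a fixed ratio. Activation should take roughly ten minutes, against over an hour for refolding from denaturant. Similar times would suggest fresh folding in the cuvette. Protease resistance can tell me whether the bound protein is already close to native.

The legend should say that my yields include subunits able to assemble. If the curve still dips at 60 µM, I will report that without assuming the lag is responsible.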